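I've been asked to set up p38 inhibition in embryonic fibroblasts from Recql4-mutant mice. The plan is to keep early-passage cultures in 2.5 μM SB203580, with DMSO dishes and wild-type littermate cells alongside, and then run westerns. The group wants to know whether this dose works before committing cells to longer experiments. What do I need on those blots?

My instinct is phospho-HSP27, but I shouldn't depend on it alone. In young, cycling human Rothmund–Thomson fibroblasts, which are also RECQL4 mutants, it persists at this dose even though activated MK2 vanishes. That isn't established for mouse cells, so I'll check for it by adding total MK2.

I'll redose daily and harvest during active growth. I need two MK2 bands in the DMSO lane, or that blot can't answer the question. They could just be isoforms, so I'll make sure the top one gains intensity with anisomycin (30 μM for 45 minutes) and goes away with phosphatase.

Losing the top band while keeping the bottom one will tell me the drug is acting, though some p38 activity could remain. If the top band stays, I'll go back over my stock and dosing. I won't chase stubborn phospho-HSP27 with extra drug and risk hitting JNK.

If both signals clearly fall together, I'll use phospho-HSP27 routinely. If only MK2 responds, I'll stay at 2.5 μM and monitor MK2.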